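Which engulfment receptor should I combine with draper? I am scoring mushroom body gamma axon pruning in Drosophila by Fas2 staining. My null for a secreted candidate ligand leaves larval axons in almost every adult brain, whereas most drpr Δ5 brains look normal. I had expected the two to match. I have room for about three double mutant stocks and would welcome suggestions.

Use that room for a draper coding null first. Although Δ5 is widely called a null, it reduces transcription and leaves some protein. Residual Draper can support pruning in most mushroom bodies, whereas you should expect complete loss to affect essentially all of them. That could account for your whole gap. The evidence for so large a difference is limited, so check it in your own stocks.

Obtain an allele that eliminates every isoform, and blot early pupal brains from it, Δ5 and wild type. Check which products your antibody recognizes, because a frameshift can remove full-length Draper while leaving a shorter form.

Then score those three genotypes alongside your ligand null for penetrance and severity. Confirm with a gamma neuron membrane reporter, and use rescue or a deficiency to exclude background effects.

If the nulls match, you need no redundant receptor, although binding remains unproven and a co-receptor remains possible. If the draper null is milder, build your doubles with it. Enhancement of Δ5 would not distinguish a shared pathway from a parallel one.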